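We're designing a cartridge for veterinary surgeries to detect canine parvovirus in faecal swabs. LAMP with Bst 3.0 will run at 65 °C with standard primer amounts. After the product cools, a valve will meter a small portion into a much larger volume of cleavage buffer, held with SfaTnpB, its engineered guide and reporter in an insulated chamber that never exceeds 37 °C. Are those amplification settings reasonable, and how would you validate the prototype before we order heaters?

Yes, they are reasonable. SfaTnpB calls for different settings when it has to work inside the running LAMP reaction. In that arrangement, primers and polymerase together inhibit it, full-strength mixes give no fluorescence at 54–65 °C, and a leaner mix at 46–48 °C detects best.

Your valve makes amplification a separate step. The nuclease never experiences the hot incubation, and it receives only cooled product diluted into its own buffer. Lowering the LAMP temperature or cutting primers could slow amplification for no benefit.

Validate it as you would any two-stage assay:

1. Run a template dilution series through complete cartridges, with replicates near the lowest detectable level, and set the detection limit from reporter signal.
2. Intersperse no-template cartridges to reveal background or carry-over.
3. Test related non-targets and DNA from healthy dogs' swabs for specificity.
4. Compare real swab extracts against qPCR, including weak positives, and spike some negative extracts to check for faecal inhibitors.

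Keep your standard primer concentration and order the heaters for 65 °C.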